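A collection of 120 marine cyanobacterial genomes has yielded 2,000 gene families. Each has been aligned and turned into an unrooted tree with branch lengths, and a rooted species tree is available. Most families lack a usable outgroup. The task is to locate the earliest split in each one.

Horizontal transfer changes a gene's host without changing how long it has been evolving. It thus erodes agreement with the species tree while leaving the timing signal in branch lengths largely intact.

Where agreement survives, choose the root minimizing losses + 2 × duplications + 5 × transfers. A transfer weight of 5 beats the customary 3, even with frequent exchange. Cheap transfers may excuse wrong roots, although that explanation is untested.

As transfers or tree errors accumulate, this score becomes unreliable despite tuning, and heavy transfer draws its minimum toward terminal branches. Timing then serves better. Under an approximate clock, ancestor a lies halfway along the path d(i,j) between its descendants, so 2d(a,i)/d(i,j) − 1 measures departure from expectation. Minimizing the root mean square across leaf pairs gives the minimal ancestor deviation (MAD) root, which suffers when rates vary strongly.

The working order follows. Compute MAD roots, reconcile, and divide inferred transfers by leaves. Use the weighted score up to about 0.05 (0.1 for almost flawless trees), and retain MAD beyond that.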